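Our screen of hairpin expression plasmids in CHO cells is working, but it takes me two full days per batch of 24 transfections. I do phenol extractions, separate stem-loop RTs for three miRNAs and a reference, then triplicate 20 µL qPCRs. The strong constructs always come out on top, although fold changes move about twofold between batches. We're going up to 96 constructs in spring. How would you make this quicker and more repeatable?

I'd move to 96-well transfections, direct lysis and pooled RT. A miRNA-compatible lysis kit, such as Cells-to-CT, replaces phenol, and combining the four stem-loop primers, freshly mixed, gives one RT per sample. Include the DNase step, since hairpin plasmid can read as mature miRNA even when no-RT controls are clean. Run duplicate 10 µL qPCRs with a multichannel, in 384 wells if available, and put the saved effort into independent transfections.

The twofold drift is unsurprising and probably reflects transfection efficiency. Fix cell density, passage range and harvest time, and express results relative to the same two benchmark constructs on every plate. Empty vector makes a noisy denominator when its signal is near background. A frozen RNA pool run each time will separate assay drift from transfection drift.

Before spring, compare both workflows on a dozen constructs, from weak to strong. Run a few with and without DNase to see whether plasmid contributes, and plasmid alone both ways to confirm digestion. If lysates lose the weak constructs, use 96-well magnetic bead extraction that retains small RNAs.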